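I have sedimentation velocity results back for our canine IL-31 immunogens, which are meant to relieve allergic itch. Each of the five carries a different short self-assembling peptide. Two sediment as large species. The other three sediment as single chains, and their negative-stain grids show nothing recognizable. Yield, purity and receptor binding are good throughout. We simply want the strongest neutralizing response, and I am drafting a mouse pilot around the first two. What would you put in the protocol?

I would add the other three, or as many different peptide types as you can afford. The centrifuge and grids describe these proteins outside the animal, and a fusion with no detectable assembly can still substantially outperform unfused antigen. Weak association in tissue or contact with antigen-presenting cells might explain this, but neither is established.

If places are limited and a few mice can be spared, label the fusions and unfused IL-31 comparably with dye. Inject a fusion into one hind footpad and the unfused protein into the other. Image both popliteal nodes for at least 72 hours, comparing within each mouse. Do not stop after a day, because a fusion that starts dimmer may persist longer. Late retention counts in a construct's favor, though the evidence is too thin for a cutoff.

In the pilot, include unfused IL-31 with identical boundaries, dose and adjuvant. Choose on neutralization, supported by IL-31 and anti-scaffold titers, and then check whether sedimentation or retention anticipated the result.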